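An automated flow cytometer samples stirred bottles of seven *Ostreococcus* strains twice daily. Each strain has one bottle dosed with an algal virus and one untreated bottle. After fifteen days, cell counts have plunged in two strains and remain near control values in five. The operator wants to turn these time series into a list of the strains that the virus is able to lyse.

Begin with what the instrument records. For division rate g and lysis rate d, cell number follows N(t) = N(0)exp[(g − d)t]. If both bottles start and divide alike, their ratio is R = exp(−dt). Thus R near one implies only that d is small in that bottle.

A lawn instead records local clearing, which may be easier to see than partial mortality. Growth in agarose might also change susceptibility. The explanation is unresolved, but R clearly cannot determine the plate result. For less susceptible *Ostreococcus*, liquid may miss around half the plate positives. Plates occasionally miss lysis too.

It follows that every strain needs both measurements, with lysate, starters, light and temperature shared. Follow bottles containing about 10^6 cells and 10^7 particles per ml for fifteen days. Alongside, spot duplicate 3 µl drops on exponentially growing cells in 0.15% agarose, and score after seven days.

Clearing need not imply replication, so check disagreements for plaques at high dilution. Replication need not cause visible lysis, so also calculate ln(final/initial particle concentration). Report liquid lysis, plate lysis and production separately.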